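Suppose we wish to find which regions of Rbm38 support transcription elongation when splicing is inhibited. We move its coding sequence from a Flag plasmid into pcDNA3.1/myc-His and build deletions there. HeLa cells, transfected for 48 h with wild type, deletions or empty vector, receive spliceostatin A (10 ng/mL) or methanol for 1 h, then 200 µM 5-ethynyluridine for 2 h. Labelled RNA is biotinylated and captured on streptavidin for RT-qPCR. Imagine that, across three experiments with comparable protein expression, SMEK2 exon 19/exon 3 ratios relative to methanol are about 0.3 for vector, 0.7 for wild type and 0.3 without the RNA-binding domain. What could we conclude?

If I imagine these numbers leading me to a wrong conclusion, the first step I revisit is the move from Flag to Myc-His. A new tag or expression level could alter Rbm38 and make wild type a poor reference. But the tagged wild type is tested directly here, and it lifts the ratio from 0.3 to 0.7. The deletion shares its vector and tag and is expressed comparably. The tag would have to create the rescue or selectively disable the mutant, and both seem unlikely. Any difference in potency from the Flag version leaves this comparison intact.

Next I ask what an expression blot can't see. Removing the RNA-binding domain might leave a protein that is abundant but misfolded or kept out of the nucleus. That is plausible enough to limit my claim about mechanism, although the domain would still be required. Myc staining and a point mutant that cannot bind RNA would show whether binding itself is the reason.

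Finally, could Rbm38 raise the ratio without helping polymerase along? It can stabilise RNAs, and two hours of labelling allows some decay. However, stabilising the whole transcript would largely cancel between exons, and effects independent of the drug would cancel against methanol. I would need a drug-specific, more than twofold shift favouring exon 19 over exon 3. That is less likely than improved elongation, though I would look at the separate exon values to confirm that exon 19 rose.

I would conclude that Rbm38 partly relieves the SMEK2 elongation defect caused by splicing inhibition, recovering a little over half of the lost ratio, and that this rescue requires its RNA-binding domain. These figures don't establish that the domain is sufficient or that Rbm38 acts by binding SMEK2 RNA directly.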